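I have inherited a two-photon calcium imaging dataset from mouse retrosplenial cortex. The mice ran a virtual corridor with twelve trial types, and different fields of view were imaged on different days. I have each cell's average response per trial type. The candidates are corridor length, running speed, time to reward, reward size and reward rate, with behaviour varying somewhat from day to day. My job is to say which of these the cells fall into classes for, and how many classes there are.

I could cluster the cells and accept whichever variable set maximises adjusted mutual information (AMI). But length, time to reward and reward rate are correlated, so their clusters will sit close together. Daily changes in running will spread them further into one another. Imaging does nothing to remove either problem, so I should expect the maximum to undercount.

First I'll pool behaviourally similar days, centre everything and scale it to unit length. The candidates' dot products will then show me which might merge. I also need nearest-neighbour angles smaller than in random data before I speak of classes.

After mirroring the responses, I'll compare spherical k-means partitions with nearest-signed-variable partitions, keeping the highest-AMI subset for each size. Regression will tell me which size to use: I'll keep adding variables as long as each explains another 5% of responses or more.

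I don't know how large the undercount is for calcium signals. I'll plant four known variables in simulated cells, with realistic noise and daily variation, and see how many survive.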